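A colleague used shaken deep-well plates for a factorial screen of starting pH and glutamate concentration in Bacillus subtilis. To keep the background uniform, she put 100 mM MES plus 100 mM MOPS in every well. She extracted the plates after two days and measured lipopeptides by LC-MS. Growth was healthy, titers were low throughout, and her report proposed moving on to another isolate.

The isolate deserves another run, because every well contained enough MES to risk a severalfold loss of production. A uniform background cannot reveal suppression shared by all wells. Repeat the design in 100 mM MOPS only, accepting and measuring the additional pH movement. Evidence on blends is lacking, so include a few blended wells at matching pH, plus unbuffered controls. Harvest replicate wells twice daily for at least three days. Otherwise, late surfactin accumulation or a passing mycosubtilin peak could make a capable producer look weak.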